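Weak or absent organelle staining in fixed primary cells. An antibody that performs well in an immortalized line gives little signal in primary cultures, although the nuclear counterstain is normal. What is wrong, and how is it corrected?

Most likely the primary cells express less of the target, so conditions that suit the line leave them below detection. A normal counterstain says little, because DAPI and Hoechst enter cells that antibodies cannot. First, though, if the cultures come from different species, check that the antibody recognizes both. Many monoclonals against human organelle proteins fail on rodent cells, and the only fix is another antibody.

For low expression, try the primary at two and five times the usual concentration overnight at 4 °C, with a bright, cross-adsorbed secondary at about 2 to 4 µg/ml. Far-red detection avoids much of the autofluorescence of primary cells. Freshly isolated cells may also need two or three days to recover and spread.

The next possibility is poor access or a masked epitope. Fix in fresh 4% formaldehyde for just 10 minutes, then compare 0.1 to 0.2% Triton X-100 for 10 minutes with 0.1% saponin kept in all subsequent solutions. Triton is better for mitochondrial matrix and nuclear targets, while saponin preserves endosomal and lysosomal membrane proteins that Triton can extract. Also try methanol alone for 5 to 10 minutes at −20 °C, which often suits centrosomal and cytoskeletal epitopes.

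To tell these apart in one run, stain both cell types side by side, including a secondary-only control and a proven marker for the same organelle, ideally with its epitope in the same compartment. If both antibodies fail only in the primary cells, suspect preparation or cell health. If only yours fails, blot both lysates. A weak or missing band points to expression or species reactivity, whereas a strong band points to masking or extraction.

If the protein is present but still faint, try tyramide amplification or an antibody against another epitope. Set the exposure on the primary cells themselves, since settings chosen for a bright line can hide perfectly good staining.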